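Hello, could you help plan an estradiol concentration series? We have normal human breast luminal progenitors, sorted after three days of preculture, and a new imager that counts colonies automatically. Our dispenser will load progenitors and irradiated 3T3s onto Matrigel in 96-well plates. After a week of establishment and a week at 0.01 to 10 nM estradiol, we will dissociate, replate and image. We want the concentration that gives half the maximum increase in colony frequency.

First, take the 3T3s out of the dispensing mix. They raise progenitor frequency at zero dose, potentially flattening a twofold response into something too shallow to fit, however accurately you count.

1. Record input colony frequency and dispense 50,000 progenitors per gel, which should maintain them without support cells.
2. Keep your schedule, using phenol red-free materials and 100 µg/mL bovine pituitary extract during establishment only.
3. Pilot vehicle and 10 nM estradiol, each with and without 500 nM fulvestrant. The evidence is sparse and inconsistent across labs, so look for good survival, a baseline near input and a blockable gain.
4. Rest extra gels in 5% charcoal-stripped serum for 48 hours, then compare PGR, GREB1, H19 and ESR1 after 24 hours of estradiol or vehicle. Consider a seventh-day sample as well. Expect PGR induction, but never fail a batch solely for flat PGR and TFF1.
5. Run the full series, replate onto identical feeder layers, and fit colonies per epithelial cell plated against log concentration. Read off the concentration halfway between baseline and plateau.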